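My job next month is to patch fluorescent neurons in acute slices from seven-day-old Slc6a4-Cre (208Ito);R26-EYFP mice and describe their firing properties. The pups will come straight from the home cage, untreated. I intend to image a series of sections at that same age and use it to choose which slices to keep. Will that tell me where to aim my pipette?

A reporter image records whichever cells are fluorescent on the day the tissue is taken. With this driver, it misses layer 6 at one week, because the faint newborn label there has faded. That would matter if I were ablating at birth, which depletes that layer too, and I would then need a birth map and survivor counts. But my pups are untreated, and I only need cells I can see on recording day. A day-seven series shows exactly those. I will make that one map and choose my slices from it.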